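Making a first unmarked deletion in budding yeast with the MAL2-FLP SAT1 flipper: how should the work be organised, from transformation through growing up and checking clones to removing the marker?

Allow about two weeks, and keep cells on YPD plates with nourseothricin until you want the marker out, because MAL2-FLP leaks even on glucose. S. cerevisiae carrying this cassette grows poorly in nourseothricin broth, so grow clones up on agar too.

1. Prepare the cassette with homology arms outside both FRT sites. About 50 to 60 bp usually works in S. cerevisiae, while 300 to 500 bp helps with difficult strains.
2. Transform about 1 µg using lithium acetate/PEG, including a no-DNA control. Recover for four hours in YPD, then select on YPD with 10 or 75 µg/mL nourseothricin (choose a dose that stops your parent) for two to three days at 30 °C.
3. Restreak eight colonies on drug. Check both junctions and loss of the ORF, then patch two or three independent clones on drug plates for one to two days. Scrape cells into water for DNA and 15% glycerol for freezing.
4. Grow overnight in drug-free YP with 2% maltose. Many lab strains, including S288C derivatives, use maltose poorly, so if growth stalls, passage in plain YPD and screen more colonies.
5. Plate for 100 to 200 colonies on YPD, then replica plate onto drug to find sensitive ones.
6. Restreak these, confirm that the cassette junctions are gone, sequence across the scar with primers outside the arms, and freeze.

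Calculate the wild-type, marked and flipped product sizes beforehand. A flipped-size band before induction usually means some cells have excised early, and it readily outcompetes the full cassette product, so keep those clones.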